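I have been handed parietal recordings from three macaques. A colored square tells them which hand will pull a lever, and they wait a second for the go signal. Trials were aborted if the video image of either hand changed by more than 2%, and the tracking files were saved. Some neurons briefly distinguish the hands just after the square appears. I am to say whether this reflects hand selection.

A twitch too small to abort a trial could still differ by instruction, and its motor command or feedback could produce this burst. For each monkey separately, I will predict the instructed hand from both hands' motion in accepted trials, referenced before the cue and covering cue and delay. I will compare cross-validated linear discriminant accuracy with shuffled labels. Does the burst appear in monkeys whose motion is uninformative? If it appears only where motion predicts the hand, I must call it possibly movement-related. Even chance decoding leaves isometric contraction untested.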